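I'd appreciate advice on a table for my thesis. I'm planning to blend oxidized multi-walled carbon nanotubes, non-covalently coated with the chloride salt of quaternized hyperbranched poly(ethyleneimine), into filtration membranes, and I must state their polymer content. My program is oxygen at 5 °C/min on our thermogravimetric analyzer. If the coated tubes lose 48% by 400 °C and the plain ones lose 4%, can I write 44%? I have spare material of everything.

Please don't write 44%. Under those conditions, tubes like yours lose much more by 400 °C than can be explained by adding the plain tubes' loss to the polymer content derived from nitrogen. It's likely that the coating takes some nanotube carbon with it as it burns, which your plain sample would never reveal. No fixed correction factor will rescue the number.

Here is what I'd do.

1. Wash the coated tubes to clear unbound polymer, and dry them well.
2. Order nitrogen elemental analysis on those, on the oxidized tubes you started from, and on the same chloride salt you coated them with. Unmodified poly(ethyleneimine) has a different nitrogen content and would give the wrong denominator.
3. Using the mass percentages, work out polymer wt% = 100 × (N_coated − N_plain)/(N_salt − N_plain).

This gives a usable value, although how closely it matches the true composition of such materials hasn't been established. Keep your thermogram as a figure demonstrating the coating, and head the table column "Polymer content estimated from nitrogen analysis."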